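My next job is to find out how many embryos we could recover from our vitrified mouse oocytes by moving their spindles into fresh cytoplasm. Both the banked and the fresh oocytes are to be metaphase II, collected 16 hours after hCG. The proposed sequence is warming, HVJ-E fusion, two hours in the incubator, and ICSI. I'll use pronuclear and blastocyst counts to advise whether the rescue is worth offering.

I could end up blaming vitrification for a scheduling loss. Mouse oocytes rested between fusion and ICSI can leave metaphase without sperm, and normal fertilization can fall about 20 percentage points below injection first.

Not all labs find this, so over several warmings I'll compare the proposed sequence with injecting fresh, intact recipients and immediately swapping in the warmed spindles. Age-matched fresh oocytes will get ICSI alone. I'll score survival, then two pronuclei plus a second polar body among survivors. If injecting first keeps coming out ahead, I'll judge the rescue by its embryo yield.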